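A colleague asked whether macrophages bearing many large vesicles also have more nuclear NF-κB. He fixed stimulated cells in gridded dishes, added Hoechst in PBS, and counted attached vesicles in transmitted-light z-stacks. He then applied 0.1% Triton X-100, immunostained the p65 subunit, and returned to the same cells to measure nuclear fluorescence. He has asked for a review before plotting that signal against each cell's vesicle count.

His procedure is sound. Detergent becomes a problem when large vesicles must stay attached through staining, as when their contents are being labelled. They can leave fixed cells at only 0.01% SDS with 0.004% Triton. Such work calls for 0.0015% SDS with 0.0006% Triton for 8 minutes at room temperature and one gentle wash, and may still lose around half.

Here, the vesicles were recorded before any detergent touched the dish. The only later measurement is nuclear, so removing vesicles at that stage cannot change his counts. Ordinary permeabilization suits a nuclear target, and he can continue as follows.

1. Fix in 4% paraformaldehyde in PBS, rinse gently, and add Hoechst in plain PBS.
2. Record grid positions and collect the transmitted-light and Hoechst stacks. Count attached vesicles larger than 0.5 µm, leaving out bodies that contain nuclear fragments.
3. Permeabilize with 0.1% Triton for about 10 minutes at room temperature, then wash normally.
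4. Block with 5% serum and apply the p65 primary and fluorescent secondary antibodies, washing after each. Include the usual staining controls.
5. Find the recorded cells again and image them with constant settings. Subtract background and calculate the nuclear-to-cytoplasmic p65 ratio for each.
6. Plot that ratio against the earlier vesicle count, keeping independent cultures distinguishable. Include cells with no vesicles and state what fraction had any, because secretion is unsynchronized.

His counts describe vesicles attached just after fixation and need no allowance for staining losses. If the cells look bare in the second set of images, the first set remains valid. He can go ahead with the plot.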